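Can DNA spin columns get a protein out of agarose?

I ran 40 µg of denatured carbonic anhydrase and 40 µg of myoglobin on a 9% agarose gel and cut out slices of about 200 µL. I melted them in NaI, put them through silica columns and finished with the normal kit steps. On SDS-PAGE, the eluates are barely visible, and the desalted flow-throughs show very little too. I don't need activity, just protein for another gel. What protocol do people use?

Best answer: They can, provided you add a reducing agent before melting. Under DNA conditions, protein appears to bind well but resist elution, perhaps because it oxidizes and crosslinks while hot. Even 2% DTT in the eluent won't make up for that, so start with new slices.

1. To each 200 µL slice, add 2 mL of 7.5 M NaI and 800 µL of 3.75 M NaCl. The resulting 5 M NaI and 1 M NaCl bind protein better than guanidine salts do.
2. Divide your gel percentage by 15 to get the final agarose concentration. Yours is 0.6%, which is suitable. Recovery drops above 0.8%.
3. Add 30 µL of fresh β-mercaptoethanol or 30 mg of DTT, giving about 1%, while the tube is still unheated. This is the step that matters most.
4. Adjust the pH to just below 5. That helps a little with proteins under about 25 kDa, such as myoglobin.
5. Heat just long enough to dissolve the gel, then load and spin in portions.
6. Replace the kit wash with absolute ethanol. Both water and 70% ethanol strip protein off.
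7. Elute in 0.1% SDS, 20 mM Tris, pH 8. If you must avoid SDS, 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5 works somewhat less well. Plain water or Tris will fail.

You can hope to get roughly three quarters back, but the evidence is thin, so test a known load with and without reductant. Run equal proportions of input, desalted flow-through, rinse and eluate beside an input dilution series. Protein in the flow-through means you need more salt or a lower pH. If it appears nowhere, suspect the column, check your reductant and use SDS elution. Column brands vary, so try those you have.

This won't work for ordinary polyacrylamide or when you need intact disulfides or native protein.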